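How can a broken receptor appear to bind its growth factor? Biochemists mount receptors on beads, add the factor FGF1, and measure what stays behind. Unfortunately FGF1 can stick to the beads themselves, for reasons nobody knows. Whenever we measure a target along with its support, anything the support picks up enters the result. I thought of this on reading your plan.

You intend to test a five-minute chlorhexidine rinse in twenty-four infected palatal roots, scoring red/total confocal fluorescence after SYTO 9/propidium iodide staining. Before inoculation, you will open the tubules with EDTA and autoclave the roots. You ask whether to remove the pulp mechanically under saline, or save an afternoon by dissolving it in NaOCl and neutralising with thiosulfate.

Your bacteria are the receptors, your dentin the beads, and your dye the FGF1. Red in the dentin would flatter chlorhexidine. You have an advantage, though, because you can avoid creating this background.

Please spend the afternoon. NaOCl, all the more with EDTA, can leave even sterile dentin staining red, in a fading band easily taken for killing. The evidence is modest, and trapped dye is only the probable cause, but thiosulfate will not rebuild degraded collagen. Use saline throughout, sonicate 17% EDTA no longer than the tubules require, and rinse with ultrapure water. Finally, give a few uninfected roots the chlorhexidine and image them at your usual settings to estimate any remaining background.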